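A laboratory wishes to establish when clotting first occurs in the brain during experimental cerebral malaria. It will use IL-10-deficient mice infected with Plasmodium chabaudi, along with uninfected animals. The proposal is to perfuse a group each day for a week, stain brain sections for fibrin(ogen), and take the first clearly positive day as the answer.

**1. In which direction is that answer liable to err, and why?**

It is liable to be late. Living infected mice of this strain show temporary, free-moving coagula on day 3, and uninfected mice show none. Perfused sections from that day give a weak signal that decides nothing.

**2. Would fixing the brains by immersion solve the problem?**

It might, but that has yet to be demonstrated. Rinsing away of coagula is one candidate explanation. Another is that they pass too seldom to be caught in a slice, however it is fixed. A negative immersion-fixed sample would therefore still need checking in a living animal.

**3. What design should replace the proposal?**

The laboratory should label circulating fibrinogen fluorescently and examine the superficial cortex of anaesthetised mice through a thinned skull. Each session needs two-photon stacks at 4–6 locations and 15–45 minutes of time-lapse recording. It should begin a day after infection and report the first day on which coagula distinguish infected animals from uninfected ones.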